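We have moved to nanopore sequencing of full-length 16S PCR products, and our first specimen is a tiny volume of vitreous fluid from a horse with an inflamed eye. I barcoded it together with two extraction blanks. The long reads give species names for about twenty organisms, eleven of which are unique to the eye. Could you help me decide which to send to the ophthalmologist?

Long reads still begin with PCR, where contaminants near one copy per reaction arrive randomly, so those eleven are unproven. Check whether blanks divided before amplification share a dominant contaminant. If so, use its read share in the vitreous as your reference. Report species above it, drop those under about a fifth of it, and call the remainder likely only if no blank contains them. Verify that fraction on your platform with a diluted mock community. If there is no steady reference and load is low, keep only species that recur in replicate PCRs and that controls cannot explain.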